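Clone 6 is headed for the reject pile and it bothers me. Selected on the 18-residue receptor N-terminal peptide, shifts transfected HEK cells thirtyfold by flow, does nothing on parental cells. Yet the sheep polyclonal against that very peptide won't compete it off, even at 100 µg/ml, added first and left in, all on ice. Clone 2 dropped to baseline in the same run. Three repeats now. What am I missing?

Keep clone 6. It probably binds a part of the peptide that the sheep largely ignored. An epitope can be just seven or eight residues, and anti-peptide polyclonals often favour one or two. Clone 2 shows that the blocking works, but only for its own site.

- Capture the sheep antibody on protein G beads, incubate with or without 3 µM peptide, wash, and add each clone. Peptide-dependent binding of clone 6, with clone 2 near background, supports a separate epitope, which truncated peptides can map.
- Check specificity on cells by preincubating clone 6 with 10 to 50 µM free peptide, alongside a scrambled control.
- It could instead be outcompeting the polyclonal. Repeat near its half-maximal staining concentration, for just 15 minutes.
- Less likely, it recognises something peculiar to the transfectants. Check cells expressing an unrelated receptor from the same vector.

If peptide blocking is ambiguous, test an N-terminal deletion with confirmed surface expression. Should the sites prove separate, clones 2 and 6 could usefully validate each other's staining.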